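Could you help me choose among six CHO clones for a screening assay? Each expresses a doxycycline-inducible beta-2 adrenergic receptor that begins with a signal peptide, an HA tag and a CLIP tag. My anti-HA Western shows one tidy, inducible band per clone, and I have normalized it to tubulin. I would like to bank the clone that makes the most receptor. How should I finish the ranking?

Rerun the lysates with an anti-SNAP antiserum that recognizes CLIP before banking anything. With this tag arrangement, anti-HA can miss the mature, N-glycosylated receptor even after denaturation. That form may be most of the protein, so your brightest clone could simply hold the most immature receptor.

1. Prepare parental CHO cells and each clone uninduced, induced, and induced with about 6 µM tunicamycin present throughout.
2. Heat the lysates in reducing sample buffer at 60–65 °C, without boiling, and run duplicate blots for the two antibodies.
3. Assign bands on the anti-SNAP/CLIP blot. Receptor bands are absent from parental cells, and tunicamycin replaces the slower, mature band with the faster, immature one.
4. Subtract background and rank clones by (mature + immature) / tubulin. Record mature / (mature + immature) to reveal differences in processing.
5. Check your leading clones by near-saturating radioligand binding, which counts binding-competent receptor.

Evidence for this blind spot is narrow, and your antibody may be unaffected. Keep the HA ranking only if the duplicate blots show matching band patterns.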